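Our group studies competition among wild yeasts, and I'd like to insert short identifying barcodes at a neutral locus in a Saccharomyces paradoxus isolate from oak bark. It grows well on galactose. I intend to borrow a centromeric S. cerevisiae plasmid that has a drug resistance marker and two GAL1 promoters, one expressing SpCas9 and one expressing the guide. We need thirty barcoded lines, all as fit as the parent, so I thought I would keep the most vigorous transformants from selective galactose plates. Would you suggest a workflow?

Keeping the most vigorous transformants is the standard habit, but in your isolate it will probably give you mostly cells without barcodes. In S. cerevisiae, the two GAL1 promoters on this type of plasmid recombine. Cas9 is deleted, the resistance marker survives, and the cells grow into large colonies, only about one in twenty of which is edited. In that species, a good guide puts the insertion into as many as nine in ten small colonies, and those with neutral edits grow normally after the plasmid is lost.

Start with one barcode, and proceed as follows.

1. Plate the transformation on drug medium with 20 g/L galactose. Try 4 days at 30°C, adjusting the temperature and time to suit your isolate.

2. Find an uncrowded plate and mark 8 to 12 small colonies and 8 to 12 large ones. Patch each on the same medium for 1–2 days.

3. Amplify across the barcode site in every patch, with the parent as a control. Sequence the products to verify the barcodes.

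4. Run a second PCR, for the Cas9 cassette, on several members of each size class. Include the original plasmid as a positive control.

5. Read the two tests together. Barcoded small colonies, alongside large ones missing both barcode and Cas9, mean that you should screen small colonies for the remaining lines. Similar editing in both classes means that you can ignore size. If barcodes are scarce in both, check the guide against your isolate's sequence and try another, since no choice of colony makes up for poor cutting.

6. Grow verified clones without the drug, and recover drug-sensitive isolates that have lost the plasmid. Compare these with the parent to assess fitness. Size on the transformation plate is the wrong measure for that purpose.

Plan the thirty lines around small colonies, and save your selection for vigor until the barcodes are confirmed and the plasmid is gone.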